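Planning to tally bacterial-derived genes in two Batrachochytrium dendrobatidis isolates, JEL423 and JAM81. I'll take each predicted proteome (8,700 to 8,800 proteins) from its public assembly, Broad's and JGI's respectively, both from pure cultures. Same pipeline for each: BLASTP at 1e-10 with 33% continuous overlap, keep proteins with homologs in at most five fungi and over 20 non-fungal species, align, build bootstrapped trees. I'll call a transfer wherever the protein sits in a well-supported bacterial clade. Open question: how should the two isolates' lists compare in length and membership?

I start from the biology: JEL423 and JAM81 are close relatives within the global panzootic lineage, and nearly any established bacterial transfer should long predate their separation. What else differs between the two datasets?

They were sequenced separately, so each could carry its own bacterial contamination. An identical pipeline would not cancel that, because a contaminant would pass the filters and sit firmly in a bacterial clade. A few dozen such genes could noticeably lengthen one list. But these are assemblies from pure cultures, where trace bacterial DNA would seldom assemble and survive into the annotation. I would expect a few strays at most, recognisable by short scaffolds, no fungal neighbours and near identity to a known bacterium. Independent sequencing also makes contamination a poor explanation for shared candidates.

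The centres also predicted genes differently, and that does not cancel either. A missed, split or fused model could change a call, as could collapsed paralogs or support hovering near the bootstrap cutoff. To make the lists substantially different, though, this would have to affect a large share of the candidates. Gene predictors disagree most over short or poorly conserved genes, whereas this screen selects proteins conserved in over 20 species, and its 33% overlap requirement tolerates imperfect ends. The similar proteome sizes also argue against a gross imbalance. I expect disagreement at the margins, especially in multicopy families.

My prediction is two lists of similar length and largely the same membership, agreeing better by gene family than by exact copy number. I would match them by orthology and search each unmatched candidate against the other assembly with TBLASTN. Most of those will probably be present in both genomes, having been missed by annotation or a threshold, so I would not read them as isolate-specific transfers.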